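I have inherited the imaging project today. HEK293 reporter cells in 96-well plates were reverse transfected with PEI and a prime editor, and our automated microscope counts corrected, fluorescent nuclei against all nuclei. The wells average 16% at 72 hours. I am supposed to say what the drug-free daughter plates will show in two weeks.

I shouldn't carry 16% forward. Even harmless, permanent edits can thin out now, probably because PEI hit those cells hardest. Evidence is sparse, so I'll image every three days until the fraction steadies. I'll also sort bright and dark cells, allow recovery, and plate them half and half. If only the original cultures decline, delivery is my suspect. Then I'll want a kinder reagent or a selectable, integrated editor. That editor gets CAG, since CMV can underperform in the genome, and if editing lags I'll blot for it before doubting the guide.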